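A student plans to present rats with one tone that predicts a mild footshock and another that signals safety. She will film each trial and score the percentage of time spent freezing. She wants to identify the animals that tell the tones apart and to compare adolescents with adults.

**1. Why look beyond freezing time?**

With food cues, rats reveal learning variously in magazine entries, time or latency, so one measure can miss learners. Whether freezing shares this problem needs checking.

**2. How can she check?**

She should calculate each rat's tone difference in freezing bouts, duration and latency, separately for odd and even trials, and look for mismatches present in both.

**3. What should she report?**

She should report all three, keep duration primary if no mismatch repeats, and assess learning independently before attributing an age difference to ability or response style.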